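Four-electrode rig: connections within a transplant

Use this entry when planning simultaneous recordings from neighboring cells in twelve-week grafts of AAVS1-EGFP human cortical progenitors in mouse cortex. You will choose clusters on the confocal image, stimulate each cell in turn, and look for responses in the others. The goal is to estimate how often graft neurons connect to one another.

A pair enters this dataset only when both cells are bright enough to target. Some human neurons in these grafts are EGFP-dim or negative, as seen in histology without formal counting, so every pair involving one is left out.

1. Fill each recorded cell with Alexa Fluor 594, then fix and stain for STEM121. This confirms that both partners are human.
2. Block 18 µm fixed graft sections in 10% goat serum, 0.5% BSA and 0.3% Triton, to reduce background and admit antibodies.
3. Apply STEM121 and MAP2 primaries overnight at 4 °C, then non-green secondaries for 1 hour at room temperature. Double labeling identifies human neurons independently of EGFP.
4. Choose double-positive neurons before displaying green, then score EGFP. This order keeps bright cells from drawing your eye.
5. Divide detected connections by tested connections. Because fixed-tissue staining cannot supply the untested pairs, enter the result as "connection probability among EGFP-positive neurons," together with the fraction of graft neurons too dim to target.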